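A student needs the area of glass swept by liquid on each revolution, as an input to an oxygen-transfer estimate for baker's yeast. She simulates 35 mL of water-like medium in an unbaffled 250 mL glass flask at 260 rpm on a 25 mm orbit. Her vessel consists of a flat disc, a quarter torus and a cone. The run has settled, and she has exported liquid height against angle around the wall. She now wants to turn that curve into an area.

**1. Her quarter torus ends vertically, but her cone leans inward. Why does that matter for the area?**

The two meet at a kink that real glass lacks. Although it displaces the wall by less than a millimetre, it can lower the crest and tail by a centimetre or more, probably by disturbing the flow across it. The crest sets the top of the swept band, so her area would be too small.

**2. What should she do before integrating?**

She should measure the maximum inner radius R, corner radius r and cone angle α from vertical. She then extends the arc through 90° + α, starts the cone at height r(1 + sin α) and radius R − r(1 − cos α), and reruns. Adjusting contact angle or surface tension would achieve little.

**3. When can she use the new curve?**

The error's size at her settings is uncertain, so she should photograph the real crest. If the simulation matches or falls at most 3 mm short, with no shoulder in its tail at junction height, she can integrate the swept band.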